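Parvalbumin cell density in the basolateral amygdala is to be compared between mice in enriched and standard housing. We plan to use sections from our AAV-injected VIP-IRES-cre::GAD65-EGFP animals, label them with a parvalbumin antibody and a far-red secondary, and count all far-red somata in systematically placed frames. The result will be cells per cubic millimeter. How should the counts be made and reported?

1. Use the ordinary antibody count. In basolateral amygdala slices from these mice, about a third of green cells stain for the principal neuron marker CaMKII, which inflates interneuron counts based on EGFP. Here the parvalbumin antibody selects and classifies every cell, so green principal neurons have no bearing on the result.
2. Process both housing groups together, with the usual antibody controls and matched imaging settings, so that differences in staining don't pass for differences in density.
3. Outline the lateral and basal nuclei from anatomical landmarks, and code the slides, so that knowledge of housing cannot influence the boundaries or the scoring.
4. Count every parvalbumin-positive soma that meets your stereological rules, ignoring the green channel. Parvalbumin is absent from the green population in this preparation, so requiring EGFP would discard the cells you want.
5. Divide each animal's count by its sampled volume, and compare groups with the mouse as the unit, because sections from one mouse are not independent. Report these densities as measured, with no correction for the reporter.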